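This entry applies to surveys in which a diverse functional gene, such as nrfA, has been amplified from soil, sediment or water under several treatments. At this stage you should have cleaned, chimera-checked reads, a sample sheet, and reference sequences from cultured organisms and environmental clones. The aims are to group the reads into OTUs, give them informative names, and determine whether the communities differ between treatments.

The usual approach trains a naive Bayesian classifier on organismal lineages, which falls short when gene clades cross taxonomic boundaries. Similar sequences carry unrelated names, so bootstrap votes scatter and many OTUs stop at Bacteria. Relabeling the references matters most.

1. Assign every reference to a published clade, placing unlabeled ones on a protein tree with known members. If no scheme exists, name your own well-supported clades.
2. Label each gene copy independently, because one organism can carry several clades. Never infer the clade from its name, and mark uncertain placements as unassigned.
3. Retain environmental clones that fall within clades, and pad their missing ranks. They may be your OTUs' nearest relatives.
4. Prefix every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This lets votes accumulate for a clade despite an uncertain phylum, and keeps a taxon's clades apart in summaries.
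5. Cluster with OptiClust, starting at 97% similarity. Abundance-based greedy clustering can swallow distinct sequences into large OTUs, coarsening names and obscuring treatment differences. Tightening its threshold may only multiply OTUs.
6. Classify representatives with mothur's classify.seqs. A cutoff of 50 is a permissive start and refers to bootstrap support, not identity. Report the clade and the deepest supported taxon.
7. Classify against identical references without prefixes, and compare the fractions assigned at each rank. This isolates the effect of the labels.
8. Measure errors on held-out references to set the cutoff, and confirm important OTUs on the tree. Evidence for the method is limited, and better accuracy has not been established.
9. Repeat rarefaction and PERMANOVA about ten times to check stability. Use the full table, since differences may lie among the less abundant OTUs.

Expect little benefit from prefixes where gene and organism trees agree. Clustering choice may also matter less for ANOSIM or for less diverse genes such as nifH.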